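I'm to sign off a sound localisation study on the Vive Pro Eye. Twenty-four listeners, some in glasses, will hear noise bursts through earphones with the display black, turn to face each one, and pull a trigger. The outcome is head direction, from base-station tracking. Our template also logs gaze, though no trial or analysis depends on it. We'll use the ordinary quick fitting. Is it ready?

Eyewear under close-fitting equipment makes me pause, since it can shift soft parts into a sensor's way unnoticed. In this headset, frames can fold the rubber flaps over the eye tracker's illuminators, probably causing some calibration failures. For a gaze study I'd fold the flaps down, warm the headset against fog, and still expect noisier data from glasses wearers.

The flaps may well get folded here too. But to affect my result, they'd have to block something that I use. Head direction comes from sensors on the outside of the shell, there's no picture to obscure, and nobody gets dropped for bad gaze data. Even fully covered illuminators would leave the answer unchanged. I'll approve the plan with the ordinary fitting.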